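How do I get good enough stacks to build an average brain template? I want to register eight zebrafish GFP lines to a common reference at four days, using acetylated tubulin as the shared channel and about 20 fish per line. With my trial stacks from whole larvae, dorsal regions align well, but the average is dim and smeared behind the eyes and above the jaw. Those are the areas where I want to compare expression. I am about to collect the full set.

The standard remedy is to fix in paraformaldehyde and dissect away the obstructing tissue, but 160 brains would take over thirteen hours. You do need that tissue gone, because registration cannot align features that the stacks never captured.

You can free the brains in batches if you choose trichloroacetic acid (TCA) as the fixative when you collect. It does not cross-link proteins, which probably leaves connective tissue more open to collagenase.

Working line by line, anesthetize the larvae and fix overnight at 4°C in 2% TCA made up in PBST (1% Triton X-100 in PBS). Give them several PBST washes and rock them for 10–20 minutes in PBS containing 1 mg/mL collagenase. Once they begin to disintegrate, or when 20 minutes have passed, wash repeatedly with PBST. Tip them into a dish of PBST, swirl gently, and gather the brains from among the loose eyes and fragments.

Block for one hour in 5% normal goat serum and 2% BSA in PBST. Neither methanol nor proteinase K is required. Incubate overnight at 4°C with anti-GFP and anti-acetylated tubulin, each starting at 1:1,000. Wash, then leave in 1:500 secondaries for another night at 4°C. Mount in PBS in a well cut through stacked electrical tape, and nudge the coverslip to roll each brain into a consistent orientation.

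Damaged brains will corrupt a template, so run a pilot. Try 10, 15 and 20 minutes of digestion at room temperature, count the intact brains from each, and back off if they fragment. Require continuous tracts and commissures, with your regions of interest still attached. Quality relative to hand dissection has not been measured, so compare shapes with a few dissected brains, and build the template from one preparation only.

Register on tubulin fluorescence, since bright-field landmarks become vague. Some antigens tolerate TCA badly, so check any later markers against paraformaldehyde-fixed samples.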